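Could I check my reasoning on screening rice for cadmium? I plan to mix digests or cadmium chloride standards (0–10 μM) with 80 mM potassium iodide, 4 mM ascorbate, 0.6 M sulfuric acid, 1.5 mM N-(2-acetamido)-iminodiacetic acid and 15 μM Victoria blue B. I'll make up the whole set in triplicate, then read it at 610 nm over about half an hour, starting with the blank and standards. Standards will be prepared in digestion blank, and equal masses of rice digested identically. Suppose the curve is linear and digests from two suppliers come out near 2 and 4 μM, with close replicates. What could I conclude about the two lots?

Let's start with what makes the colour. Cadmium forms an iodide anion that pairs with the cationic dye. That pair is poorly soluble, and we have no surfactant or protective polymer to keep it dispersed. In strong acid, we also have dye protonation competing with pairing. Ascorbate suppresses iodine formation, but it cannot stop aggregation or settling, so appreciable drift over half an hour is plausible.

Now let's add our reading order. Standards are read young and digests old, so drift becomes apparent concentration. Neighbouring readings could still give a linear curve and close replicates. If the signal fell by, say, 30%, an apparent 2 μM would really be nearer 3. Erasing the twofold difference would take roughly a halving between suppliers, which is less likely if we read them consecutively.

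Our digestion blank also lacks rice copper, whose iodide complexes could pair with the dye. The chelator masks poorly at this acidity.

We can provisionally say that the 4 μM lot probably has more cadmium, but we cannot trust either concentration or the twofold ratio. Fading would make both read low. We should follow a standard and a digest for 30 minutes, then stagger dye addition so everything is read at the same age, and confirm both lots by ICP-MS.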